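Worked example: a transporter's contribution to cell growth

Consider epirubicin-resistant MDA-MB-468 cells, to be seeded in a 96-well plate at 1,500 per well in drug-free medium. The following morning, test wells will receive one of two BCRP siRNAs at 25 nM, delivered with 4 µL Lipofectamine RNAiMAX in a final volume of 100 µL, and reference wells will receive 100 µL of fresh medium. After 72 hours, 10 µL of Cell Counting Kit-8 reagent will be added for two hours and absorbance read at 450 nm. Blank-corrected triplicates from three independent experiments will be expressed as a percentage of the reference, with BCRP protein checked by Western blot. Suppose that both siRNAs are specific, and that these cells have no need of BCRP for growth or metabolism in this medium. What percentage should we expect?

If BCRP is dispensable and the siRNAs are specific, the knockdown itself should leave the signal at about 100%. But imagine that you get a much lower value, with both siRNAs agreeing, tight replicates and a convincing Western blot. It would look like a growth requirement for BCRP. Working backwards, the other thing both test groups received, and the reference did not, is the transfection complex. None of your checks separates its effect from that of losing the protein.

For this to matter, the lipid would need to kill cells or slow their growth appreciably, and here that is likely. A usual RNAiMAX dose in a 96-well plate is roughly 0.1 to 0.3 µL per well, so 4 µL in 100 µL is more than ten times too much. You are applying it to only 1,500 cells, with very little siRNA relative to lipid, and leaving it for 72 hours. Cationic lipid at that level damages membranes and commonly causes rounding, detachment and death. Epirubicin resistance offers no dependable protection, because a drug efflux pump does not prevent that damage. Meanwhile, the reference cells keep dividing in fresh medium, widening the gap that CCK-8 reports.

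You should therefore expect well below 100% with both siRNAs. My rough estimate is under half of the reference, possibly close to the blank, although the exact figure needs a test. The drop would reflect delivery toxicity and would tell you nothing about BCRP.

I would titrate RNAiMAX over about 0.1 to 0.3 µL per well and confirm knockdown at a dose the cells tolerate. Then normalise to a non-targeting siRNA at 25 nM with the same lipid dose, keeping lipid-only and untreated wells to reveal any remaining toxicity. Against that matched reference, you should get about 100%.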